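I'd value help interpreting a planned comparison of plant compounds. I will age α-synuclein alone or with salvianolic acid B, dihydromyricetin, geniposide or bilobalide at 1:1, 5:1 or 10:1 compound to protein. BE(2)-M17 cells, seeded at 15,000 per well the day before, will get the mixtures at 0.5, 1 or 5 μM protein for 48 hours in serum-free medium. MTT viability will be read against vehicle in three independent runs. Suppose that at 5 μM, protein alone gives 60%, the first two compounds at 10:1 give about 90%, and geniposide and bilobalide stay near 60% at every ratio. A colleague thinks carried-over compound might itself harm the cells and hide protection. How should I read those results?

I'll start with how much compound reaches the cells. At 5 μM protein, the three ratios deliver 5, 25 and 50 μM. For toxicity to hide a rescue from 60% to 90%, geniposide or bilobalide would have to remove about a third of the remaining signal. Both are generally well tolerated by cultured cells at these concentrations, although serum-free medium may increase sensitivity. More tellingly, the harm would have to match the protection at every ratio across a tenfold range, for two chemically different compounds. I'd expect real toxicity to produce a dip or a hump somewhere, so a flat 60% is much more simply explained by inactivity. For the other two compounds, any toxicity would only mean that 90% understates their benefit.

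I also wonder about the opposite error, because salvianolic acid B and dihydromyricetin are polyphenols that can reduce MTT directly. Fresh compound at 50 μM could contribute some colour. Here, however, it has been through the ageing incubation and another 48 hours in warm medium, where much of that reducing capacity should be lost. Supplying a full 30 percentage points seems less likely than a real cellular effect, particularly if the medium is replaced before adding MTT. Wells of similarly aged compound alone, with and without cells, would check both this and your colleague's concern.

I would read the results as showing that salvianolic acid B and dihydromyricetin at 10:1 prevent about three quarters of the α-synuclein-induced loss of MTT signal, while geniposide and bilobalide give no detectable protection under these conditions. Hidden toxicity is unlikely to change that ranking. Since the compounds accompany the protein onto the cells, I'd want aggregation measurements and a control with compound added only at dosing before attributing the protection specifically to altered aggregation.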